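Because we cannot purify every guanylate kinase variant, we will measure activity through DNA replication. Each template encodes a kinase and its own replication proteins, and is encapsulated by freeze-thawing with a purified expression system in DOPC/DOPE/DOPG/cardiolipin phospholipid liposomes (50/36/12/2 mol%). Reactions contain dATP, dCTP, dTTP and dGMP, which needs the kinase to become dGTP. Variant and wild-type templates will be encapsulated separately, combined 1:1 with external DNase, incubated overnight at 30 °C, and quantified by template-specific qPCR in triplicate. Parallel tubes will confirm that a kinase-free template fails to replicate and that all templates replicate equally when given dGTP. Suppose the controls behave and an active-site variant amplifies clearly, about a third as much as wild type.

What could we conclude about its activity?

A third as much DNA need not mean a third as much activity. Replication can be exponential early and limited by resources later, so an overnight yield could exaggerate a small kinetic defect or hide a large one. The more basic question is whether the variant has any activity at all.

The expression system contains other kinases for energy regeneration, which might phosphorylate dGMP, and the nucleotide stocks might carry some dGTP. But either would let the kinase-free template replicate, and it does not. Likewise, equal replication with dGTP argues against the mutation changing how well the template is copied or detected.

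The DNase should stop unencapsulated templates from making much kinase outside the liposomes. However, it does nothing to nucleotides, so only the membranes keep wild-type dGDP and dGTP away from the variant. An intact bilayer is a strong barrier to such charged molecules, and freeze-thawing separately avoids mixing contents at that step. Yet DOPE and cardiolipin also favour nonbilayer structures, particularly with the magnesium that expression requires. Overnight, transient defects or occasional fusion could let products pass between compartments.

Would a little exchange be enough? Copying a template of a few thousand base pairs takes only a couple of thousand dGTP molecules, which one active kinase could supply in minutes. Wild-type liposomes could therefore make a surplus, while a dead variant would still express all the replication proteins needed to use it. Our kinase-free control cannot reveal this, because in its own tube it has no producing neighbours.

We therefore cannot yet conclude that the variant is active. It is probably impaired, but it could be dead and fed by wild type. How much these membranes leak is uncertain, though we can be confident that the controls leave this risk open. We should mix kinase-free liposomes 1:1 with wild-type liposomes under identical conditions, and credit the variant with residual activity only if it clearly amplifies more than that kinase-free template.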